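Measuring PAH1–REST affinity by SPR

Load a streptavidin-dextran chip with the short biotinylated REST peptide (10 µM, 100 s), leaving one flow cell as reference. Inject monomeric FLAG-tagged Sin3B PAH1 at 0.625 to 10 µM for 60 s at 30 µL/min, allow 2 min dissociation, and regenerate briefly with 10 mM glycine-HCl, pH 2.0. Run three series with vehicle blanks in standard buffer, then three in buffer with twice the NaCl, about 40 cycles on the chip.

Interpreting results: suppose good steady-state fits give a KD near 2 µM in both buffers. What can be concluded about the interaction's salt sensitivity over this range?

The high-salt series all come last, on a surface that has already had about 20 acid pulses, so chip wear is confounded with buffer. For that to conceal a salt effect, however, wear would have to shift the apparent affinity by an equal and opposite amount. Streptavidin–biotin withstands brief pH 2 pulses well, and a short peptide has no fold to lose. Any gradual loss of peptide would mainly lower the maximum response, which is fitted separately from KD, and little is lost within a single series. The running order therefore does not change the reading.

The concentrations run from about a third of KD to five times KD, covering roughly 24% to 83% occupancy, which is enough to reveal a substantial shift.

The affinity is thus essentially insensitive to doubling the NaCl, within the precision of the replicates. Report both KD values, near 2 µM, with their uncertainties. The result suggests that salt-screenable electrostatics make little net contribution over this range, consistent with binding driven largely by hydrophobic contacts.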